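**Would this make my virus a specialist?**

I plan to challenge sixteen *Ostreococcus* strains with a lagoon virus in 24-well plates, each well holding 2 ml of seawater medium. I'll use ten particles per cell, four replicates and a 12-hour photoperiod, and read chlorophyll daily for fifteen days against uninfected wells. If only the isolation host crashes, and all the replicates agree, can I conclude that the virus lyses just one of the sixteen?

**Best answer**

Most people will ask whether you stopped too early, but fifteen days of daily readings is a proper window for this assay.

I would look instead at the fact that all your negatives come from one way of bringing the partners together. Whenever a boundary is drawn with a single test, anything that the test fails to show lands outside it. Repetition makes that boundary look sharper, because each repeat has the same blind spots.

Your wells are all liquid cultures, and the likely error is a range that is too narrow. A virus can look confined to one *Ostreococcus* strain in liquid and still clear several in soft agarose, even with your dose and duration. You could end up explaining a specialism that it doesn't have. Whether cells differ in susceptibility in the gel, the effective dose differs, or a local patch of death is just easier to see is unresolved.

Your result would support "lysed one of sixteen in liquid". Host range depends on assay format, so add lawns of every strain, and keep the wells, since lysis occasionally appears only there. Use the same starter cultures, lysate, light and temperature. Mix exponentially growing cells into medium with 0.15% agarose, apply two 3 µl spots, and on day seven score clearing as strong, small or turbid, or absent.

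Where lawn and well disagree, repeat with serial dilutions. Concentrated lysate might clear a spot without replicating, whereas separate plaques at high dilution indicate propagation. Publish one column for each format, and mark reproducible mismatches as assay-dependent.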